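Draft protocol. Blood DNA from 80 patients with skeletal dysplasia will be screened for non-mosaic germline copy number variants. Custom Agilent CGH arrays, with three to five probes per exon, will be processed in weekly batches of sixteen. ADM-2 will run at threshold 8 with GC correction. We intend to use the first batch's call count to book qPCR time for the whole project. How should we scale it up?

Comments. The booking rests on a count taken after an automatic pass-or-fail decision. Wherever real cases vary in signal strength, such a count omits the weak end. Cytometrists meet this in young mice, where gating on the factor RORγt excludes many Thetis cells of a subset that expresses little of it.

Here the weak end consists of variants covering an exon or so. Having few probes, they often score little more than 6, although wide, shallow artifacts can score over 8. You could be budgeting for half the true variants, with much the same proportion of false calls. Repair the calling before extrapolating:

1. Run ADM-2 at 6 with Fuzzy Zero off.
2. Keep intervals of at least two probes with an absolute mean log2 ratio above 0.3.
3. Require a third of the probes, and two in three-probe calls, to reach +0.5 for gains or −0.8 for losses.
4. Have two readers inspect every profile, including uncalled targets.
5. Multiply the first batch's resulting candidates by five for a provisional qPCR booking.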